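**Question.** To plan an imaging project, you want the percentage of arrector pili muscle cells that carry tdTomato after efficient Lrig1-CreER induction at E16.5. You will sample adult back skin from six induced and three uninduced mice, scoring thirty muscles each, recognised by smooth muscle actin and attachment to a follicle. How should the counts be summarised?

**Model answer.** Recombination without tamoxifen is the obvious worry, but the uninduced mice will reveal any.

The design also uses a supposedly restricted driver, and such tools often mark more populations than their reputation allows. Indeed, although sparse Lrig1-CreER induction marks mainly arrector pili and dermal papilla, efficient induction also labels abundant sheath cells, reticular fibroblasts and occasional Sca1+ cells in the fat. That inflates a count when those cells can enter it.

Here they may well be red, but they enter neither numerator nor denominator, because only cells within anatomically identified muscles are scored.

Summarise as usual. Divide red muscle cells by all muscle cells scored in each mouse, and report the mean and spread of the six percentages, with the uninduced values alongside. The replicate is the mouse, so n is six.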